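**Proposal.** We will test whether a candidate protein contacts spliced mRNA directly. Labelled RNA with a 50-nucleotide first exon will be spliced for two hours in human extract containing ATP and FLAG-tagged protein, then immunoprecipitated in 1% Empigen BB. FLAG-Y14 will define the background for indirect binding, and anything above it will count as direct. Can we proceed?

**Review.** The baseline rests on a treatment being assumed to abolish a signal. Physically secured signals often persist where others vanish. Nematodes dipped in near-boiling water lose most gut fluorescence, for unknown reasons, yet their membrane-anchored reporters generally keep shining.

Y14 is similarly secured, although here we know how. With MAGOH, it locks eIF4A3 shut around the RNA. Your supposed blank will therefore contain a clear band, and a real binder could fall below it and be dismissed.

Please revise the controls. The deposited complex survives 1% Empigen without crosslinking, so Y14 recovers spliced mRNA despite binding indirectly. Make it your positive control, and use tag-only extract for background. Split reactions between mild buffer and Empigen, maintained through every wash. Empigen removes merely recruited eIF4A3, so it distinguishes deposition from recruitment, but it cannot establish who touches RNA. Describe a surviving candidate as stably associated, and reserve claims of direct contact for a crosslinking assay under fully denaturing conditions.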